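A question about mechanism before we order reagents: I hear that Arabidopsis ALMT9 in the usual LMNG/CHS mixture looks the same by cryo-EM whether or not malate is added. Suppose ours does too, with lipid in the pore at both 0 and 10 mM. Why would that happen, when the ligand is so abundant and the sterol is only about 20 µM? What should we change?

A roughly 500-fold excess of malate does not clear cholesteryl hemisuccinate (CHS) from this channel. CHS sits in the fenestrations, which open sideways from the pore, and its succinate groups hold malate sites at both ends of the pore. The plug itself is phospholipid.

Why the classes match is less certain. Succinate may outcompete malate and stop the lipids from leaving, but that explanation is unproven. Unplugged classes do appear in malate once CHS is omitted, still in detergent at zero voltage, though sharper maps and deeper classification may share the credit.

You can act without settling the mechanism. Use 2% dodecyl maltoside for extraction and 0.005% LMNG afterward, adding no CHS at any stage. After symmetry expansion, classify repeatedly without alignment, judging by pore and fenestration density. In 10 mm grids of particles this matters more than backbone shape, which can hardly differ. Expect fewer than a third of particles to be unplugged in malate. Order the plain detergents, and collect equally processed datasets at 0 and 10 mM malate to test what the ligand contributes.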